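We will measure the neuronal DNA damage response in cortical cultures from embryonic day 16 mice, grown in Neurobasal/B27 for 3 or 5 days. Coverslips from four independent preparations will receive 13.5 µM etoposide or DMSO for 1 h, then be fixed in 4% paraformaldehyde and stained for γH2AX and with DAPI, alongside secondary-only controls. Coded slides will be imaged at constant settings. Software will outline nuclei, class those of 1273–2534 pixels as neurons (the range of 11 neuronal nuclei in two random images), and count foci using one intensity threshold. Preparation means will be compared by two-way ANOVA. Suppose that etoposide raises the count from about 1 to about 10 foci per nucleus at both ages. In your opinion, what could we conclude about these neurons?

Etoposide traps topoisomerase II on cleaved DNA, and because neurons use topoisomerase IIβ in transcription, it produces breaks even though they no longer divide. H2AX is phosphorylated around those breaks within minutes, giving countable foci. The identity of the cells is set largely by the culture. At embryonic day 16 the cortex has made few glia, and serum-free Neurobasal/B27 limits their growth, so at 3 to 5 days roughly nine cells in ten, or more, should be neurons.

Nuclear size is a crude identifier, which raises the question of whether the counted cells represent those neurons. However, if glia made up a tenth of the accepted nuclei and were the only cells responding, they would need about 90 foci each to bring the mean to 10. The window will also exclude some neurons, but the range of 11 randomly sampled nuclei should cover roughly 80% of the population, it applies to both treatments, and an hour of etoposide is unlikely to change nuclear size much. Neither error could plausibly account for this result.

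We could therefore conclude that these neurons mount a strong γH2AX response to etoposide, with about a tenfold rise in foci, consistent with the induction and detection of double-strand breaks. The response is already present at day 3 and is similar at day 5. With consistent preparations, the ANOVA should show a clear treatment effect and no evident interaction with age.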